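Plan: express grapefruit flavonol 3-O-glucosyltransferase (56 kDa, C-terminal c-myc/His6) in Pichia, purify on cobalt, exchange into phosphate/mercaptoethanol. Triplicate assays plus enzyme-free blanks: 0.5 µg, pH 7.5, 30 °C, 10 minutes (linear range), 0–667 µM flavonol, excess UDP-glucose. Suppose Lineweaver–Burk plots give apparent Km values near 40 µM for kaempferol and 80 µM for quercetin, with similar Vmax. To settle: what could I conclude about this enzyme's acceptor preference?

Acceptor preference is best judged by Vmax/Km, which is proportional to kcat/Km when the same amount of enzyme is used. With similar Vmax values, halving Km doubles this ratio. The concentration range reaches roughly 8 times the quercetin Km and 17 times the kaempferol Km, so both curves should approach saturation. Rates are in the linear range, and excess UDP-glucose makes the apparent constants comparable. I can take the final values and their confidence intervals from a direct Michaelis–Menten fit to the same data.

Could the c-myc/His6 tag have created the difference? It would have to affect one flavonol more than the other, although they differ only by quercetin's 3′-hydroxyl. In plant glycosyltransferases of this family, the acceptor sits in a pocket formed largely by the N-terminal domain, and a short, flexible C-terminal tail is unlikely to discriminate between those two molecules. If the tag reduced the fraction of properly folded enzyme, both Vmax values would fall by the same factor, which cancels in the comparison. There is no reason to remove it for this question.

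I could conclude that the enzyme accepts both flavonols well, with a modest preference for kaempferol, about twofold in apparent catalytic efficiency at pH 7.5 and 30 °C. It should glucosylate kaempferol about twice as fast at equal concentrations well below Km, and both at similar rates when each is saturating.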